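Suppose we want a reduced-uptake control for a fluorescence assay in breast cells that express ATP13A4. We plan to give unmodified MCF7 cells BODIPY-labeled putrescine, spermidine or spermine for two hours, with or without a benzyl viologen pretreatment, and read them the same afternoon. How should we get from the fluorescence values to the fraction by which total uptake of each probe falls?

Begin with what the detector sees. A cell's fluorescence, F, is its background, B, plus the signal from accumulated probe, U. With vehicle,

F(vehicle) = B + U.

If a drug removes a fraction f of that uptake and leaves background unchanged,

F(drug) = B + (1 − f)U.

Subtracting gives fU, and dividing by U gives

f = [F(vehicle) − F(drug)] / [F(vehicle) − B].

The control is useful only if f is clearly above zero in the cells at hand. That condition fails for benzyl viologen in MCF10A cells overexpressing human ATP13A4. Their uptake is raised tenfold or more, yet the drug does not detectably lower it, so the spermidine analog MGBG is used there.

Our cells are unmodified MCF7, in which benzyl viologen lowers uptake of all three probes. The condition is met, and changing to MGBG would only bring in inhibition of polyamine synthesis. Each term can be measured in the usual way.

1. Seed matched wells for vehicle and drug for each probe, along with wells that will receive no probe.
2. Pretreat with vehicle or 1 mM benzyl viologen for 90 minutes.
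3. Give 1 µM labeled polyamine for 2 hours.
4. Wash and read promptly at fixed settings, checking viability, since prolonged exposure to the drug harms these cells.
5. Take B from the wells without probe, confirming that it is similar with and without drug, and calculate f for each polyamine in each replicate.

Nothing in the derivation specifies which protein carries U. Thus f describes the fall in total uptake without identifying a transporter, and total uptake is exactly what we asked about. Go ahead with benzyl viologen and report f for each of the three probes.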